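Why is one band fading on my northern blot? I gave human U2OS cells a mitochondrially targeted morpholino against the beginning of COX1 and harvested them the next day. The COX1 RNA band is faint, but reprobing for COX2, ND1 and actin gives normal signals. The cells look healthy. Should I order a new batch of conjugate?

This pattern can arise when the conjugate works as intended. In cultured human cells, blocking COX1 translation with a morpholino can rapidly deplete the message, even though morpholinos do not cut RNA. A northern blot registers that loss like any other abundance assay. Silencing in isolated mitochondria leaves RNA intact, so it is a poor guide here.

Before reordering, collect several time points within 48 hours. Divide the COX1 signal by actin and, separately, by each untargeted mitochondrial signal, then divide by the matching untreated ratio. Selective loss appears with both kinds of reference. Check that mitochondrial DNA is steady, and verify the block by labeling new proteins under emetine. Add a morpholino binding about 200 nucleotides in, which should spare synthesis and RNA. A scrambled oligo cannot test binding alone.

Impaired translation is the proposed explanation, but ribosome inhibitors lower, raise or spare COX1 mRNA depending on the lab, and nobody knows why. The depletion evidence comes from one cell line and transcripts differ, so check each target in yours.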